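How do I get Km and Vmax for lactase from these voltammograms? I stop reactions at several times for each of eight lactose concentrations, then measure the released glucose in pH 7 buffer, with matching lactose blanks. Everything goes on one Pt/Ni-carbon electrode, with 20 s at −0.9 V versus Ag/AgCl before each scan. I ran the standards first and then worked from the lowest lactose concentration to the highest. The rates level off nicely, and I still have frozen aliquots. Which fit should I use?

Most people would go straight to fitting v = Vmax[S]/(Km + [S]), but part of your plateau may come from the electrode. Its response declines with reuse, depressing your last samples and potentially both constants.

Remeasure the aliquots in shuffled order, without stirring. Follow your pulse immediately with a 0 to +0.8 V scan and return, then **hold −0.2 V for 60 s before changing the solution**.

Nickel does the sugar oxidation, and this hold is believed to release gluconate from it. Platinum is mostly your hydroxide source, so resist cleaning oxidatively: even 0 to +0.2 V harms repeatability. Nor can the −0.9 V pulse stand in for the gentle step.

The setting is only lightly tested. Repeat your strongest standard on separate electrodes, with no hold and with several near −0.2 V, and pick the flattest raw currents.

Then run five buffer cycles and recalibrate using |current near +0.7 V / return current near +0.5 V|. Match the lactose in your standards, since nickel oxidizes it too. Once blanks and spikes pass, fit the initial rates by nonlinear regression.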